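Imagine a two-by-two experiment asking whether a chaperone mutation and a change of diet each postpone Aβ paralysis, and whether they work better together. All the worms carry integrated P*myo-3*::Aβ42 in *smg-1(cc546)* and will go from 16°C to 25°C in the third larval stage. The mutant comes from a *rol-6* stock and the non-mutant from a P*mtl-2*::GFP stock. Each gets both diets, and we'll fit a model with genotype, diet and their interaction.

Look at what else changes when genotype changes. Every mutant rolls, and Rollers succumb later than green-gut worms with the same Aβ construct, an observation that still awaits systematic testing. Your model will assign that delay to the chaperone, because nothing in these four groups separates mutation from marker.

So cross the mutation into the GFP stock, leaving the Roller array behind. Run all four groups together, repeat the assay, and blot for Aβ a day after upshift. Interpret the genotype term as protection only with markers matched and Aβ levels alike.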